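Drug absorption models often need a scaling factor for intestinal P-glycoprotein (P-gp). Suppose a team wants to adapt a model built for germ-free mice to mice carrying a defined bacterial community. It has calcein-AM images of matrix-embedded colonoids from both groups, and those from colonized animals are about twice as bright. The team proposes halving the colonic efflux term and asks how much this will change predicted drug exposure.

These images cannot supply the factor, and halving the term could move the prediction the wrong way. Esterases generate the calcein signal, and colonization can induce carboxylesterases much more strongly than it induces P-gp. Brightness and pumping may therefore rise together. Embedded colonoids are also normally apical-in, so exported substrate remains inside the imaged object. Normalizing to an inhibitor is no sure remedy, since faster hydrolysis shrinks that response too.

Obtain the efflux input from a transport experiment.

1. Grow each animal's cells on permeable inserts, and confirm barrier integrity and apical P-gp.
2. Measure transport of digoxin, which needs no activation, in both directions with and without tariquidar.
3. Calculate permeability as the linear transport rate divided by membrane area and initial donor concentration.
4. Divide basolateral-to-apical permeability by the reverse value. Tariquidar should bring this ratio toward one.
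5. Fit the model's efflux term to the inhibitor-sensitive transport.

Until then, leave the factor undetermined. Esterase induction remains an unproven explanation for bright colonoids, and tissue differences may fade in culture, so check expression and lysate hydrolysis in the cultures themselves.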